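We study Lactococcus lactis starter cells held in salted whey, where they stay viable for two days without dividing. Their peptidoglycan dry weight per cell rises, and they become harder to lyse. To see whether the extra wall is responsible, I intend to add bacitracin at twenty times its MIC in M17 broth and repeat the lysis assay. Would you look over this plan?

Verify the block in whey first. Broth potency may not carry over to nondividing cells, so unchanged lysis could simply mean that wall synthesis continued. This happens with teichoic acid inhibition in serum-incubated staphylococci, though I cannot say whether it will here.

Compare bacitracin with an inhibitor of another step, such as D-cycloserine, at doses that preserve viable counts. Weigh purified peptidoglycan from equal cell numbers and calculate (treated − starting)/(untreated whey − starting). Interpret lysis only for treatments giving values near zero. Otherwise, change the dose or drug.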